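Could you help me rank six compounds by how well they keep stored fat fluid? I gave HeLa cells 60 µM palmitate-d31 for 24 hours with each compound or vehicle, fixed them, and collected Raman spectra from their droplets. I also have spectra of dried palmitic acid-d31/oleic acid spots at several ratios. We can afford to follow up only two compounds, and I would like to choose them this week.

A quick ranking against those spots could misplace your vehicle baseline and distort every compound's effect. Palmitate-loaded droplets can have an ordered C–D band that the fatty acid mixtures fail to match.

First make dried phospholipid standards with DOPC/DPPC-d62 ratios of 0–8, which span nearly all cellular band shapes. Interpolate their normalized spectra and fit each droplet for that ratio, allowing for background. Vehicle droplets should resemble almost pure DPPC-d62. Flag any peaking below it as out of range. Then rank compounds by the increase over vehicle, treating differences between high ratios as ties.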